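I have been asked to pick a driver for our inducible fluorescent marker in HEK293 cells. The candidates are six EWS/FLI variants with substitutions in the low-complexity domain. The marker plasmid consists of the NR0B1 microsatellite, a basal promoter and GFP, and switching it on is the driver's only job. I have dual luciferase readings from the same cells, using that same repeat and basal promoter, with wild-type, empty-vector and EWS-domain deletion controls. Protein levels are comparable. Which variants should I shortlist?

Could a low reading mislead me? It could if I were judging these proteins' activity at natural genes, because a mutant that barely activates a lone repeat can match wild type on the native promoter. Then I would need both reporters. But our marker has no native flanking DNA, so the reporter already matches the intended use. I will divide each firefly/Renilla ratio by the empty-vector ratio to get F, rank variants by (F_variant − 1)/(F_wild-type − 1), and shortlist the strongest that clear the deletion control's variation. No additional reporter is needed.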